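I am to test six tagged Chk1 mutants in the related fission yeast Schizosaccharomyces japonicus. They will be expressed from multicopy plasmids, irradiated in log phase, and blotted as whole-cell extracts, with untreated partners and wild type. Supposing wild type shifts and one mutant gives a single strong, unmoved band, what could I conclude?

Failed expression would be the first thought, but a strong band excludes it. What bothers me is using a robust response to certify a test for a possibly feeble one, which could sit below threshold. In Chlamydia, mild tryptophan starvation induces marker genes while missing a transcript loss that harsher treatment exposes, probably because that effect needs greater scarcity.

My wild type could reassure me just as falsely, and I would call a partial defect total. In S. pombe, multicopy Chk1 mutants can be phosphorylated without shifting visibly. Here that is only a suspicion.

Still, I could conclude only "no visible shift", and not "unphosphorylated". To go further, I will immunoprecipitate from about 10 mg of extract and blot for the tag and the phosphorylated S345 equivalent, validating the antibody with wild type and an alanine mutant. Hidden phosphorylation should appear as an induced band. Its absence counts only with recovery comparable to wild type.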